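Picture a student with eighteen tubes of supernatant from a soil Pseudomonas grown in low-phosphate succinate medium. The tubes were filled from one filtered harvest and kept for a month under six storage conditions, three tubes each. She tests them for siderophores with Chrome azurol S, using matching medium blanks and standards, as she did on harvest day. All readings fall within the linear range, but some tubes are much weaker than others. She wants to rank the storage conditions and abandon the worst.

These numbers arise because siderophores pull iron away from a blue dye complex, lowering its absorbance at 630 nanometers. How much siderophore is in a tube depends on what the cells made and on what happened to it afterward.

Now, when you rank different strains, that first part can trick you. One strain produces poorly on succinate, another on glucose, and low phosphate can reduce the yield as well. You would want parallel cultures on different carbon sources before calling any strain weak.

But where did her tubes come from? They came from one harvest, with the cells removed. Whatever the medium did to production, every tube started with the same concentration. Growing more cultures on glucose would tell her nothing about why these tubes now differ.

So she proceeds normally. She subtracts the sample absorbance from the blank, divides by the blank, converts with her standard curve, and corrects for any dilution. She averages each set of three and compares it with the harvest-day value. Close results are ties, and conditions that clearly lose activity can be abandoned.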